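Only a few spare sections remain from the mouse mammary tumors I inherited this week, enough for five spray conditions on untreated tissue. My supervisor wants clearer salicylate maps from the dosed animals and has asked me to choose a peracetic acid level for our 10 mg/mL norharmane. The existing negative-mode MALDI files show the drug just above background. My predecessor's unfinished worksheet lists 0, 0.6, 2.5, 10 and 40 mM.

Those fourfold steps would waste most of my tissue. The likely optimum, about 5 mM, falls in a gap. Around 1 mM or below I should see hardly any change, and from 10 mM upward I should expect to lose signal. I will spend my five conditions on 0, 2, 3.5, 5 and 7 mM instead. Nobody has pinned down the peak closely, so the neighbors deserve their slides.

Each condition needs three matching droplets of 1 mM salicylate, dried on untreated tumor before spraying. My score will be their average m/z 137.02 intensity over the average with no additive. Dividing by deuterated salicylate would remove the very effect I am looking for.

I also need time on the polarizing microscope, because signal tends to fall as crystals become bigger and less regular. Only the crystals sitting on tumor count. I will keep the recipe that gives a fine, consistent coat and a score clearly above the droplet-to-droplet noise, leaning lower if undecided.

Before committing the dosed set, I will check one section for smearing and for the 93.03 fragment by MS/MS, and make sure unspotted control tumor shows no salicylate.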